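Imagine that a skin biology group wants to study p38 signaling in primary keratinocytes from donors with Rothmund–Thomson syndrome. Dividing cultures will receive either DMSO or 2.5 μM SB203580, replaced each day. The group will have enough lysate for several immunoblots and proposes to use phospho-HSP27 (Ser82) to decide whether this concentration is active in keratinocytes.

**1. The standard check is a fall in phospho-HSP27, but it can miss a working inhibitor. Why consider that here?**

In young, cycling fibroblasts from this disorder, the same treatment eliminates the activated MK2 band while HSP27 phosphorylation persists. Whether keratinocytes share that behavior is unsettled, so the group should test for it.

**2. How should they test?**

They should probe the same lysates for total MK2, phospho-HSP27 and total HSP27. An interpretable MK2 blot needs a doublet in DMSO. Its higher band counts as activated, and not merely another isoform, if it increases after 45 minutes in 30 μM anisomycin and disappears from phosphatase-treated lysate. Losing that band under SB203580 while keeping the lower one shows drug action. It does not show that p38 is entirely silent.

**3. What should they do with the outcome?**

If both markers clearly decline, phospho-HSP27 will serve. If activated MK2 remains, they should inspect the compound and dosing. If only MK2 responds, a higher dose would risk inhibiting other kinases, so they should hold at 2.5 μM and adopt the MK2 readout.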